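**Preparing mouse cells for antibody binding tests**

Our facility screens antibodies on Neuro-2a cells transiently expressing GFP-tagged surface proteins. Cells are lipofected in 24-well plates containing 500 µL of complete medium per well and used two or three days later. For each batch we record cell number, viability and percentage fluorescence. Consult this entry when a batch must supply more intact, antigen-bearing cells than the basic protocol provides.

Look at the medium before discarding it. Abundant dead cells may mean that lipofection is inducing apoptosis, which serum and the omission of antibiotics do not reliably prevent. A pan-caspase inhibitor can improve both survival and the proportion expressing. Steps 3 and 4 matter most.

1. Check that the antigen and assay do not depend on apoptosis or other caspase activity, because the treatment would interfere with them.
2. Make a 50 mM stock of Q-VD-OPh in DMSO, which keeps the solvent addition small. Z-VAD-FMK is an alternative inhibitor.
3. Pipette 1 µL into each well 20 minutes before transfection, so that it can enter the cells first. This gives 100 µM inhibitor and 0.2% DMSO.
4. Add the complexes without changing the medium. Maintain the inhibitor for 48 hours, or until use if that is sooner, and supplement any replacement medium, because apoptosis can develop well after DNA delivery.
5. For day-three assays, you may wash twice at 48 hours and return to normal medium, since the benefit generally outlasts removal over this period.
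6. Validate the procedure before relying on it. The supporting evidence is slim and does not extend to mouse cells or reagents other than Lipofectamine 2000. Set up triplicates at 10, 30 and 100 µM, with DMSO-matched and untransfected controls.
7. Harvest the medium and monolayer together, because attached cells alone overstate survival. Read dye exclusion and GFP, then multiply total cells by the live fraction and by the green fraction of live cells. Adopt the smallest dose that gives the full yield.
8. Blot for PARP cleavage, which should fall if apoptosis has been blocked.

Expect little improvement in batches that are already healthy or that die by a caspase-independent route. Label treated batches, since surviving cells may still be stressed and could mislead anyone borrowing them for signaling work.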